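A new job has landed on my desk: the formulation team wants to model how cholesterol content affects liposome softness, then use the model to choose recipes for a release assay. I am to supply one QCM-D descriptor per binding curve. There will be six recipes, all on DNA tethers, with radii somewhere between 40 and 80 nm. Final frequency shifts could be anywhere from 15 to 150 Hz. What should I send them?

The first thing most people would reach for is the intercept of ΔD/|Δf|, extrapolated linearly to zero shift. But these liposomes are tethered, so ΔD will scale roughly as |Δf|^0.85, and the same vesicles will show a ratio about 40% higher at 15 Hz than at 150 Hz. Intercepts will depend on the window, and the team could end up modeling how well each recipe binds.

I'll start by fixing the tether, buffer, overtone and frequency normalization. I'll record baseline drift for each run and zero both signals right before injection.

Size needs attention too. The prefactor a in ΔD = a|Δf|^β roughly doubles between radii of 25 and 100 nm, so our spread could easily pose as a cholesterol effect. I'll ask for the recipes to be prepared at matching sizes and measure them myself.

My anchor will be ΔD at one |Δf| that all six reach, perhaps 12 Hz if that is well above noise. The drift they have in common cancels there.

For a descriptor of the entire curve, I have to see what stays put. I'll divide the |Δf| range into a lower and an upper part and fit three things separately in each: the slope of log ΔD versus log |Δf|, the conventional intercept, and a, with β held at one value for all recipes, starting at 0.85. Then I'll move the baseline by the drift I recorded and redo the fits.

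Should the intercept prove stable, with the slope nearing 1 at low signal, I can send it. Should the recipes share a slope below 1 with a stable, a is my first candidate for the model, and I'll send it with its exponent, units and fitted range. If neither survives, the team gets ΔD at the common frequency shift.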